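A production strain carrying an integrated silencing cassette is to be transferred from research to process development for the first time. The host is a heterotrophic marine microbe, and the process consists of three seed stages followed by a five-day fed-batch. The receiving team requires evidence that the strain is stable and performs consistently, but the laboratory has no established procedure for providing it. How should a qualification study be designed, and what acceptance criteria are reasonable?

Build the study around showing stability beyond the longest intended process. Establish master and working cell banks, confirming identity, purity, viability and cassette sequence. Count generations from vial to production-scale harvest, then passage three independent lineages without selection to about 1.5 times that number.

Run at least three complete seed trains and fed-batches from separate vials, plus the aged lineages and a parental control. Measure knockdown early, midway and at harvest, because silencing can fade despite an intact cassette. If the host is Schizochytrium, expect some fading within each run even in a stable strain, and set harvest limits from harvest data.

Reasonable starting criteria are no contamination, unchanged cassette sequence, junctions and copy number, and knockdown within ten percentage points of unaged cultures at the same time point. Aged titre and yield should be within 10%, with between-run CVs below 10% and product composition in specification. Agree these with the receiving team beforehand, allowing for assay precision.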